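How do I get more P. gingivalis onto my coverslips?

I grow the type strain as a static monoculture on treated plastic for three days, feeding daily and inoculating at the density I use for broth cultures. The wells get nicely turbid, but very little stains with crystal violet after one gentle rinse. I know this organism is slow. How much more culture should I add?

Reading faint staining as a shortage of cells could send you in the wrong direction. Turbidity suggests that growth is fine and attachment is failing, and heavier seeding can weaken or abolish these biofilms.

Try a starting A600 of 0.01 first (stock volume = 0.01 × final volume ÷ stock A600), and keep your daily feeds. The evidence for the density effect is informal and comes from one lab, so also test 0.003, 0.03, 0.1 and 0.3 with three independent cultures. Pick by the stain retained after rinsing, minus a medium-only coverslip.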